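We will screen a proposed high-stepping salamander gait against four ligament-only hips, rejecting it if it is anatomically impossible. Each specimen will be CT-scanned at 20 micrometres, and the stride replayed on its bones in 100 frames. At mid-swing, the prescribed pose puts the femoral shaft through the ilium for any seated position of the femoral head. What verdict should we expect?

Reviewer's comment: Scan resolution is the obvious concern, but 20 micrometres is ample to resolve these bones.

The design also resembles one that misleads, in which a few specimens' measured limits are imposed on living animals. Real salamander walking can overstep cadaver hip extension by about 20°, possibly because individuals differ or testers stop early. Such an error requires a boundary that another animal, or a firmer push, could pass.

Your mid-swing pose meets solid bone. No ligament slack or extra torque lets a femur travel through the ilium.

Expect rejection, and run the screen as written. Although a modest excess over a cadaver range cannot exclude a gait, interpenetration can, so report the colliding frames as your grounds.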